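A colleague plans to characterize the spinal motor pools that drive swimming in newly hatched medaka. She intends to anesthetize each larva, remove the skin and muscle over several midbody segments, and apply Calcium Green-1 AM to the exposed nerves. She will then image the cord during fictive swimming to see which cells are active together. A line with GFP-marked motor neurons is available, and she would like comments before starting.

**Review:** The muscle removal is the hardest step, and it may be avoidable. In the midbody of 4–6-day-old zebrafish, skinning alone lets bath-applied AM dye label most neighboring motor neurons. Rhod-2 AM fills about 85% of them there, with only around one labeled cell in twenty lacking the genetic marker. Medaka could behave differently, which makes a small pilot worthwhile.

She should dissolve 50 µg of Rhod-2 AM in 20 µL of 1:4 Pluronic F-127:DMSO and dilute it fiftyfold. A few anesthetized GFP larvae should be skinned on both sides of the midbody, soaked for an hour, and washed well in Ringer's. She can then count overlap in confocal stacks covering about three hemisegments. Rhod-2 is chosen for its separable color and is only an indirect guide to how Calcium Green-1 will distribute.

For sparse labeling, fresh dye and fuller skinning are worth trying. For stray cells, she could try gentler skinning and longer washing, with a genetically targeted indicator as the fallback. If coverage reaches roughly 80–90% with about 5% off target, she should drop the dissection and move on to Calcium Green-1.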